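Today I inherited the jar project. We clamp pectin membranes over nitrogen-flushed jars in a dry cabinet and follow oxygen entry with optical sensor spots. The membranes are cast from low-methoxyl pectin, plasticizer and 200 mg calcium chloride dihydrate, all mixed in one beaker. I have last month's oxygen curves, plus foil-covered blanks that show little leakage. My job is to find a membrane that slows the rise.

The change to make first is in the beaker: I will use 200 × 1.27 = 254 mg anhydrous calcium propionate, keeping the moles of calcium constant. Staying with chloride would leave the casting liquid near pH 3.5, pectin's pKa, with about half its potential binding sites protonated. Propionate should move it toward 4.8. More charged sites probably mean more calcium bridges, and any resulting drop in permeance will show in a jar just as in a permeation analyzer.

I will add the dissolved salt gradually to the hot, well-stirred pectin and check for pH 4.4–5.0 after cooling. Since other groups have had mixed outcomes, I need several jars per salt, all at the same temperature and humidity.

For each jar, I will convert the early slope to moles per second, subtract the blank, and divide by membrane area and oxygen pressure difference. Then I will multiply by thickness. The propionate mixture is more viscous and could cast thicker, which would flatten a curve by itself.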